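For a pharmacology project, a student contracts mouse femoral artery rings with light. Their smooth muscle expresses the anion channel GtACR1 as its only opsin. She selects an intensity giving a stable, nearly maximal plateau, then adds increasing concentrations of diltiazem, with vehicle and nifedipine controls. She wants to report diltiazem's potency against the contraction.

GtACR1 conducts anions, depolarizing smooth muscle through chloride efflux.

Question 1. When does strong illumination conceal L-type block?

It does so with ChR2, whose pore apparently admits enough calcium to sustain contraction. ChR2 also passes protons, disturbing pH.

Question 2. Can that happen in her rings?

No. Her opsin conducts neither calcium nor protons, so she needs no intensity ceiling on that account.

Question 3. How should she proceed?

She should keep her setting, check her controls as usual, and fit vehicle-corrected inhibition against concentration to estimate the IC50.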